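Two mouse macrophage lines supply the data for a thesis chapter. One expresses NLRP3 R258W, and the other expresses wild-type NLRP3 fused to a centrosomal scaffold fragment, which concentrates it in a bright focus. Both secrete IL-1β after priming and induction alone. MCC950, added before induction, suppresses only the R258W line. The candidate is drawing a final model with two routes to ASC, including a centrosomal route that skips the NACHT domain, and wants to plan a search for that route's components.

The telling detail is that the resistant protein is both clustered by a scaffold and active without a trigger.

Question 1: Do these data justify a second route?

Answer: No. Imposed clustering probably loosens the closed NACHT state that MCC950 maintains, so even unmutated protein made in the drug's presence can escape. The R258W response shows that the drug works and that constitutive activity alone does not confer resistance.

Question 2: What should precede any search for components?

Answer: Challenge the fusion with differently acting inhibitors, such as 0.1–0.5 µM RRx-001 and 1.5–6 µM CY-09. Apply them 30 minutes ahead of LPS and inducer, then compute 100 × treated/vehicle for IL-1β at roughly 11 hours. Count only concentrations that leave a NACHT-free, trimerized pyrin domain active. Separately, remove the fusion's ATP binding by Walker A mutation.

Question 3: How should the outcome shape the model?

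Answer: If the drugs inhibit and ATP binding is required, draw both lines signaling through NACHT and drop the search. If neither holds, first suspect artificial gathering of pyrin domains. Label loosening as a hypothesis, since its support is indirect and confined to engineered mouse cells.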